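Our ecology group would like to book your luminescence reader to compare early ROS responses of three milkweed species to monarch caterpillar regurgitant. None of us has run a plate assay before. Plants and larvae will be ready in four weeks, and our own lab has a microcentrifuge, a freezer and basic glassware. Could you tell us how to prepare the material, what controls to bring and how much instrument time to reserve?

Please reserve a day for a pilot, then three sessions of seven hours on separate days. Each session covers one plate, including setup and a five hour read, which you can shorten if the pilot shows a brief response.

To prepare the material:

- Grow at least six plants per species, keeping them unsprayed and away from the larvae.
- Collect regurgitant from fourth or fifth instars by squeezing gently behind the head and pipetting from the mouth into a tube on ice. Feed all donors the same species, since diet affects its composition.
- Pool about 500 µl, spin at full speed for ten minutes and freeze half the supernatant in small aliquots.
- Dialyse the rest overnight against several changes of cold water and freeze what stays inside in aliquots. Crude regurgitant can quench luminol enough to hide a burst, and dialysis removes small quenchers.
- The day before each run, cut 4 mm discs from leaves of similar age, avoiding the midrib. Rinse off the latex thoroughly and float them overnight in water in a white 96-well plate. It is best to do this beside the reader, as jostling can disturb them.

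You'll need to order the plates, a biopsy punch, small dialysis units (3.5 kDa cut-off), luminol, horseradish peroxidase, hydrogen peroxide and flg22 peptide, and borrow a multichannel pipette. On the day, replace the water with 100 µl of 100 µM luminol and 20 µg/ml peroxidase containing the treatment, and read immediately, then every two minutes.

Bring these controls for each species:

- Water gives the baseline.
- Flg22 at 100 nM shows whether the tissue can respond, with chitin as a fallback.
- Flg22 plus regurgitant reveals any loss of signal.

Three species, four treatments and eight discs fill one plate. Use two fresh plants per species each session, spread across all treatments, and count plants as your replicates. Compare each species with its own controls, because leaf thickness and hairiness affect the counts.

In the pilot, try crude regurgitant at 1:20, 1:100 and 1:500, and dialysed at 1:100. Monarch regurgitant may or may not quench, so test 2 µM peroxide with and without each in leafless wells. If only the crude quenches, use the dialysed, provided discs respond to it, since dilution also weakens the stimulus. Dialysis loses small elicitors too, so your conclusions would then cover only the larger molecules.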